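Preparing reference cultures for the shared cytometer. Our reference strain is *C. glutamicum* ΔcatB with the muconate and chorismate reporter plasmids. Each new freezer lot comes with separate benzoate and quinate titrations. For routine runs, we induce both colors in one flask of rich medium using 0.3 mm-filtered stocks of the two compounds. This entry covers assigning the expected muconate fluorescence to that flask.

1. Prepare replicate flasks containing neither inducer, benzoate, quinate, and both, because separate titrations cannot reveal an interaction.
2. Divide benzoate's signal gain with quinate (both − quinate) by its gain without (benzoate − neither). A ratio consistently exceeding 1 shows amplification.
3. Assign the reference value from the mixed flasks. Quinate yields no muconate or muconate signal itself, but 0.1 mM can already boost benzoate's response.
4. For independent channels, delete qsuB, repeat and recalibrate. Blocking this route from quinate to protocatechuate removes the boost.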